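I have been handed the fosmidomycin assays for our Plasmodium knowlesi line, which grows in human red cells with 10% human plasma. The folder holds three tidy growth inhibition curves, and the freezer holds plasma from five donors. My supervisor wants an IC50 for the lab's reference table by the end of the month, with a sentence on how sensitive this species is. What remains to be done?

My number may partly describe the plasma. P. falciparum salvages enough lipid from 10% plasma, probably geranylgeraniol, that delipidation cuts its fosmidomycin IC50 roughly threefold. I cannot assume that for knowlesi, so I will measure it.

I'll delipidate half of each donor's plasma, dialyze out the solvent, and give that medium 30 µM palmitate, 30 µM oleate and 6 µM cholesterol. Then I'll run the pairs together, extending the dilutions downward, and take the geometric mean of IC50(whole)/IC50(delipidated). I won't label either entry salvage-free, since prenols may remain. Lipid-rich albumin carries them too.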